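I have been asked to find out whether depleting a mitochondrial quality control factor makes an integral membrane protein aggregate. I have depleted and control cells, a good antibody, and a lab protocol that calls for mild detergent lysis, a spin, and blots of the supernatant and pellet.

A heavier pellet band alone would show me only poorer extraction, since easily dispersed material sediments along with resistant aggregates. I'll split each detergent lysate, sonicate half on ice before the spin, and compare pellet/(pellet + supernatant) between the halves. Skipping sonication to protect aggregates would leave the question open, and the untouched half preserves weak assemblies anyway. A known matrix aggregate must stay pelleted while SOD2 and VDAC are extracted. If my target's excess persists, I can argue for aggregation. If it disperses, I'll report sonication-sensitive insolubility without claiming normal folding.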